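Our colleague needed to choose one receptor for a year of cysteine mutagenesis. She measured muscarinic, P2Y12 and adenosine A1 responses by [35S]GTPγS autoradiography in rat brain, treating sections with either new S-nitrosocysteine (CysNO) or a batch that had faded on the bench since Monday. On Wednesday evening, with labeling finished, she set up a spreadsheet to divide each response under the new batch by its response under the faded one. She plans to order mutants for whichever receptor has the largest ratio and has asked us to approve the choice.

The order should wait, because her denominator may be strongly inhibited. CysNO aged in light and air can nearly abolish receptor responses in sections, making even an unaffected receptor look enhanced by fresh donor. That evidence is limited, so she should test her faded batch as its own treatment beside untreated and pH-matched vehicle sections. Broad suppression, including A1, disqualifies it. She should then rank basal-subtracted responses against untreated sections, and choose a receptor whose change disappears with 1 mM dithiothreitol during labeling and recurs with fresh S-nitrosoglutathione.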